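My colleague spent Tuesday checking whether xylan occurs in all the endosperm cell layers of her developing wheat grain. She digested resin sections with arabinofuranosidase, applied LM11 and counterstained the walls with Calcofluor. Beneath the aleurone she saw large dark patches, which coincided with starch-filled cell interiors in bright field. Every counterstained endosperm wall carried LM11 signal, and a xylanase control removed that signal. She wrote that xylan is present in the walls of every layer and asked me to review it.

Her conclusion stands. Trouble arises when walls remain unlabeled after arabinofuranosidase, as they can beneath oat aleurone, where acetyl groups probably keep the antibody from binding. Such walls need swelling with urea and treatment with NaOH before anyone calls them free of xylan.

Here every endosperm wall already labels, and the dark patches are cell contents, where no wall signal is expected. There is no missing wall labeling for alkali to recover. She can report the distribution from these sections as written, since she claims presence and makes no estimate of amount.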